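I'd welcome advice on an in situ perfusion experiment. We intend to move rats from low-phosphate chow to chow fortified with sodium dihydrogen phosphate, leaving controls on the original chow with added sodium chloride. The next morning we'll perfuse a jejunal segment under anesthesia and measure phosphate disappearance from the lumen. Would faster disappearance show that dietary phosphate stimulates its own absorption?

Disappearance rates will reflect everything the chow delivered, and yours delivers acid that the salted control lacks. Switching to such chow can increase uptake, although jejunal vesicles show no increase when all diets are at pH 7.2. Reports conflict across labs, so find out what your perfused segments do.

Include rats given the same phosphorus dose from seven parts K2HPO4 to three parts NaH2PO4 by weight. Check with water slurries that this chow matches the control's pH, and budget for its cations. Perfuse all three groups on one timetable, and claim stimulation by phosphate only if the matched chow also speeds disappearance.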